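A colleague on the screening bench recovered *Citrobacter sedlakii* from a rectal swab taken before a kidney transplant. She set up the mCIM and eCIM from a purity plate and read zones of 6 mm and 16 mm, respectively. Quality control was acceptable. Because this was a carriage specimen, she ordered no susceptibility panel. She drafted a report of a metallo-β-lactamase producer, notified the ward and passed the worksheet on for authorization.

Her readings meet the criteria, but the report is premature. This species carries SED-1, a chromosomal class A serine enzyme whose weak activity may be enough to clear a meropenem disk at the mCIM's heavy inoculum. The larger eCIM zone could reflect EDTA and meropenem suppressing the cells. Support for this explanation is scant, and the species can acquire a real metallo-β-lactamase (MBL), so both possibilities need testing.

I would return the worksheet with these requests.

1. Retain the measurements, mark carbapenemase production and class as unconfirmed pending susceptibility and molecular results, and have the ward continue precautions.
2. Add carbapenem MICs, a ceftazidime-avibactam MIC and carbapenemase PCR. Resistance plus an MBL gene would justify her draft. The opposite findings would only cast doubt on it, since an IMP-27 producer can appear largely susceptible and be missed by PCR.
3. Above all, compare imipenem with imipenem-relebactam in a fresh mCIM. Restoration of the zone favors serine activity. Run established serine and MBL strains here and below, because none of these follow-ups has validated cutoffs.
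4. Suspend a 10 µL loopful in 400 µL water with a meropenem disk, both with and without 50 mM EDTA. Incubate for two hours and plate the disks. This separates enzyme inhibition from growth suppression. Compare with the control strains and disregard the 5 mm threshold, as carried-over EDTA probably inhibits the indicator.
5. Look for synergy between neighboring meropenem and EDTA disks on the patient's isolate. Finding none makes an MBL less likely.
6. Halve the mCIM inoculum serially, and determine MICs between 5 × 10^5 and 10^8 CFU/mL. Early loss of inactivation fits an inoculum effect, which genuine carbapenemases can also display.
7. If questions remain, request sequencing for overlooked genes, including IMP variants, GES and IMI, with read depth analysis for SED-1 gene amplification.

Nobody should withdraw the alert before the inhibitor work or sequencing is finished.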